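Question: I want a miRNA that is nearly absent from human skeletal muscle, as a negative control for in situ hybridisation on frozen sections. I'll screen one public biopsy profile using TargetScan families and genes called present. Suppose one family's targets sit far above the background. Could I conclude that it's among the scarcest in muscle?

Best answer: You would be using a lack of effect to grade degrees of absence. Below the amount needed for measurable action, a regulator leaves much the same trace whether there is a little of it or none.

That is probably the position of many miRNAs whose targets show no shift. Your family may stand out from them because of its genes, since raised sets tend to have longer, GC-poorer 3′UTRs. You could therefore choose a miRNA that is present, and dismiss real staining as background.

So no. Within one profile, lowered targets suggest abundance, but miRNAs with raised targets aren't detectably scarcer than those with unshifted targets. Use the screen to exclude lowered families, and treat all the others as equal candidates. Because even abundant miRNAs can leave no signature, measure several candidates and their close relatives by RT-PCR in your own muscle, and choose the probe from those measurements.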